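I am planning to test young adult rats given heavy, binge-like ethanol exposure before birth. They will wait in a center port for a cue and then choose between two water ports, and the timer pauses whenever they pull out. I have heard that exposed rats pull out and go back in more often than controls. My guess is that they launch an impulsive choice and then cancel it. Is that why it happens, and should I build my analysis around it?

Plan around the behavior, but leave its cause open. Exposed rats do withdraw and return more often in this task, most clearly at long holds, while premature reward-port entries show no clear rise. Counting entries alone would miss the difference. Canceled impulses might explain it, but that has not been shown, and a fidgety rat could leave identical timestamps.

Count pre-cue withdrawals per trial that end in a return with no reward-port visit, omitting correction trials. Call them hold breaks, and name them now as a separate main outcome beside premature entries.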